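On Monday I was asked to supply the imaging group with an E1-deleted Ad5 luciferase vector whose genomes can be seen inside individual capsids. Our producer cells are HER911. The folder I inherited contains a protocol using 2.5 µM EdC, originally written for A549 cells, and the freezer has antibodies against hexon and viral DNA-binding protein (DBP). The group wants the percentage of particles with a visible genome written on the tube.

I cannot carry that protocol over. HER911 cells support the vector, but EdC barely labels its DNA there, so I would probably purify dark particles. Opening the capsids would not rescue them. I need to order 5-vinyl-2′-deoxyuridine (VdU) and the intercalating probe acridine orange–6-methyl-tetrazine (AO-6MT), since conventional tetrazines are unlikely to detect it.

First I will titrate VdU up to 50 µM on infected HER911 coverslips. I want signal in DBP compartments above a probed, no-VdU control, with acceptable infectious yield relative to unlabeled cultures.

For the preparation, VdU goes in at 4 hours and stays until harvest, because late-made DNA is preferentially packaged. I will attach purified particles to polylysine glass, fix for 15 minutes in 3% paraformaldehyde, and quench for 10 in 25 mM ammonium chloride. Far-red hexon staining comes next, then 4 hours at 37°C in fresh 50 µM AO-6MT in PBS. Heat opening is unnecessary.

The number on the tube will be 100 times the probe-positive hexon spots divided by all hexon spots, thresholded against unlabeled particles stained alongside.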